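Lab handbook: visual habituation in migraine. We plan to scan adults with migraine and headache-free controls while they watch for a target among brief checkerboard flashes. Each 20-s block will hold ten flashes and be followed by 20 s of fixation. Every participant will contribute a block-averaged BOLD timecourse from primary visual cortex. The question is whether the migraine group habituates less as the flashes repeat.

1. Convert each timecourse to percent change from the mean at −4, −2 and 0 s, counting from block onset, so that all windows share a baseline.
2. Average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset). Early-to-late decline alone is ambiguous: in a linear model without habituation, each flash's undershoot subtracts from later responses, so shallower undershoots lift the plateau and barely move the first peak.
3. Confirm the windows on both groups pooled, to keep the group difference from steering your choice.
4. Compare transients and offsets using confidence intervals, because a nonsignificant difference does not establish similarity.
5. Where offsets differ, start by repeating the sustained comparison in offset-matched subgroups. Does a gap that remains, with similar transients, mean altered habituation? Our best guess is yes, at least partly.
6. If the gap shrinks, test whether summed undershoot differences from widely spaced flashes predict it, since shrinkage alone does not identify the cause.
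7. Report all three windows. Call reduced habituation likely only when transients are comparable and either offsets agree or the gap outlasts matching.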